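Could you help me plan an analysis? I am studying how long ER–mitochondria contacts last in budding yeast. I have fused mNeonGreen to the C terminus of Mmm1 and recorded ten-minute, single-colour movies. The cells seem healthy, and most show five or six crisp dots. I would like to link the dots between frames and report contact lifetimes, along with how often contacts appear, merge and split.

Change the imaging before you link anything. Roughly one cell in four with this kind of fusion has dots that lie off mitochondria and lack the other ERMES subunits. Healthy growth and ordinary counts do not exclude them, and a long-lived dot is not necessarily a contact. Your existing movies can only describe Mmm1 foci.

First, put the tag on the C terminus of Mdm34 or Mdm12 at its own locus, and add a red matrix marker.

Next, record both colours through the whole cell, spacing slices 0.2–0.3 µm apart. Keep tracks that stay on or beside a mitochondrion throughout, judging from single slices. If you must retain Mmm1, apply that test to every dot, preferably with a partner subunit labelled too. State what proportions of dots and cells had strays, since their frequency is poorly known outside W303.

Finally, score an appearance only if the dot lasts one minute. For merging or splitting, demand one minute in each state and confirmation within one plane. Expect contacts to outlast your movies, making track lengths lower bounds on lifetime.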